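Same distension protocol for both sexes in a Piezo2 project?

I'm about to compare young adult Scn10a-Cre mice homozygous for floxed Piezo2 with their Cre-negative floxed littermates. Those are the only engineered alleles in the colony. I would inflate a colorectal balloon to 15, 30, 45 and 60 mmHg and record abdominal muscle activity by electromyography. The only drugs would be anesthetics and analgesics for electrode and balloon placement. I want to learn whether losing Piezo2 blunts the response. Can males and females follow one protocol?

Yes, use one protocol. There is a Piezo2 experiment in which the sexes need different handling. In young adult Piezo2-Cre × RC::L-hM3Dq mice, clozapine N-oxide excites Piezo2-lineage cells through the engineered receptor hM3Dq, and 1–3 mg/kg intraperitoneally kills females but not males. That toxicity requires the receptor and its agonist. You are deleting a channel in mice that have neither, so it has no bearing on your design.

Run the study in the ordinary way:

1. Genotype the animals and assign both sexes to the knockout and control groups, matching ages and using littermates. Code the cages so that the person recording cannot tell the genotypes apart.
2. Implant the abdominal electrodes under your approved surgical protocol, and give every mouse the same recovery period.
3. Habituate the mice to the recording holder, because struggling adds muscle activity unrelated to the colon.
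4. Insert the lubricated balloon to a consistent depth under brief anesthesia. Tape its catheter to the tail and allow full recovery before recording.
5. Record a resting baseline, then apply your four pressures. Keep inflation length, rest intervals and the number of repeats identical for all animals, and mix sexes and genotypes across testing days.
6. Rectify and integrate the signal during each inflation, and subtract the integral from an equally long period just before it. Average the repeats to obtain one value per pressure per mouse.
7. Fit a mixed model with genotype, sex, pressure and their interactions, including mouse as a random effect. Report the genotype difference with its confidence interval. Use the genotype-by-sex interaction to judge whether the deletion affects the sexes differently, since significance in just one sex does not establish that.

Keep your normal welfare procedures and enroll the females alongside the males.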